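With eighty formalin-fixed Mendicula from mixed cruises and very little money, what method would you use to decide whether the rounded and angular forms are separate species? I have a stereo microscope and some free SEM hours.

I would use shell outline analysis, backed by SEM of the larval shell and hinge. It costs almost nothing, whereas DNA from tiny formalin-fixed animals is an expensive gamble.

Photograph the same valve of every intact specimen, with a scale and the commissure level. A bed of fine sand under ethanol holds them steady. Hide the labels, and remount and rephotograph fifteen to measure your error, since slight tilt can make a round shell look angular. Exclude badly corroded shells, a common result of unbuffered formalin, and any whose rusty coating hides the margin.

Run elliptic Fourier analysis in the free R package Momocs, keeping enough harmonics for 99% of the power, usually around ten. Plot the principal components against shell length, marking cruise, gear and depth. Then use mclust on the first two or three to compare one group with two, without supplying your own assignments. You want a gap between forms at the same size, ideally within the same samples. A gradual change with size suggests growth, while separation by cruise could reflect geography or preservation.

Thyasirids can become more angular as they grow, and even ripe ones may not have their final shape. If shape is still changing in your largest shells, ask for any material from deep-digging trawls to extend the series, since cores and sledges can miss larger individuals.

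Spend the SEM hours on eight to ten of each form, matched for size. Measure prodissoconch diameter, which is fixed early in life and so gives independent evidence, and examine the hinge. Before cleaning shells in dilute bleach, remove the bodies and compare gills, foot and adductors under the stereo microscope. Keep several of each form intact as vouchers.

If outlines prove impractical, length, height, inflation and umbo position measured with an eyepiece graticule are a reasonable substitute, though less sensitive.

I would accept two morphospecies if the forms occur together, stay distinct across sizes and differ in at least one independent character. Compare them with type illustrations before applying names. Otherwise, report one variable taxon, which does not exclude cryptic species, and ask the next cruise to put some straight into 95% ethanol for barcoding.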